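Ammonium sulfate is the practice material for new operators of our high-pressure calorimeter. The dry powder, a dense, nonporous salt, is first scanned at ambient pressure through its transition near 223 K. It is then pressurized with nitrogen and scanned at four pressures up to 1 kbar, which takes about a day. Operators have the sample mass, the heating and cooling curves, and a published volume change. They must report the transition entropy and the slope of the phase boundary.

A day under nitrogen calls for extra work when the sample is a flexible framework with pores that the gas can enter. Such a powder can emerge with a lastingly shifted transition and much of its mass inactive, so its ambient behavior and phase fractions must be measured again. Ammonium sulfate has no such pores. Nitrogen simply presses on the crystals from outside, and the standard analysis applies.

1. Apply the temperature and heat-flow calibration for each pressure, because compressed gas changes the thermal response of the cell.

2. Subtract a baseline fitted on both sides of each peak. Choose the integration limits consistently and record them, because this transition has a broad low-temperature tail and the limits strongly affect the answer.

3. Read each transition temperature by the same convention. Keep heating and cooling results separate so that hysteresis does not distort the pressure dependence.

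4. Calculate ΔS = (1/m)∫dQ/T over the peak, where m is the weighed mass and Q is the baseline-corrected heat. The full mass is appropriate because the pure salt transforms throughout.

5. Fit transition temperature against pressure, including the initial ambient point. All five points describe the same material, so they belong on one boundary. Expect a negative slope, because this salt contracts on warming through the transition.

6. Compare the slope with dT/dp = Δv/ΔS, where Δv is the specific volume change. Use the sharp, first-order part of both changes, since the relation describes the discontinuity. With Δv in m³/kg and ΔS in J/K/kg, multiply by 10⁸ to obtain K/kbar. If agreement is poor, revisit the baseline and calibration.

7. Report the entropy change and slope with their uncertainties and the scan rate, so that the next operator can compare results. The original ambient scan remains the reference, and no exposure series or phase analysis of the recovered salt is needed.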